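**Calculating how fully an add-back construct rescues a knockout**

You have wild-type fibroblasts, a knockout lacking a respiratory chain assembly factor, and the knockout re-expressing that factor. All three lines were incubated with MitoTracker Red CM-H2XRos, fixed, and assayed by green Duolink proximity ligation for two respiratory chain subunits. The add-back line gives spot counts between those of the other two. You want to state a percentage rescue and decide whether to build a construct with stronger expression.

Obtain new counts from coverslips that never receive MitoTracker before calculating rescue. This dye can depress spot numbers, and it accumulates according to membrane potential, which a respiratory defect may change. Each line could lose a different fraction, so the error need not cancel.

1. Plate undyed counting coverslips and dyed localization coverslips for all three lines, and assay them together.
2. Set one threshold using undyed antibody-omission controls. Count spots per nucleus in maximum projections covering whole undyed cells.
3. From those counts, calculate percentage rescue as 100 × (add-back − knockout)/(wild type − knockout).
4. Use single planes of dyed cells to demonstrate mitochondrial location.
5. Measure mitochondrial content, preferably by immunofluorescence on extra coverslips because potential may differ here. If content varies, also calculate rescue from mean counts divided by mean content.

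Decide on the new construct from these values. The interference is only thinly documented and is not established for lower doses or other reagents. You can measure it in each line as 1 − (dyed/undyed spots per cell), keeping the imaging identical.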